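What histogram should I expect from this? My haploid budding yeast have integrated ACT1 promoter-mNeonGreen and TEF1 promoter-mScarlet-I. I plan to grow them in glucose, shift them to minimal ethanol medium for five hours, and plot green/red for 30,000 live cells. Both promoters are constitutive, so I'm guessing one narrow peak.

Best answer: You're changing the cells' whole physiology while trusting a signal produced inside them. A treatment can move such a signal without moving the process it reports. A drug can, for example, light up a DNA repair reporter even when the enzyme meant to start the assay is left out.

Your medium shift is that treatment, though here the error runs downward. Expect a possible second peak at low green/red, looking as if some cells had shut off ACT1.

After glucose withdrawal, a subset of yeast acidifies strongly. That probably explains why mNeonGreen dims while mScarlet-I holds up, despite similar quoted pKa values, so two peaks needn't mean two promoter states. Rebuild with mScarlet-I solely behind the promoter you care about, gate out doublets and budding cells, and plot red height divided by forward-scatter height.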